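What emerges from a copying or recognition step reflects both what was present and how readily each sequence was recovered.

Soil ecologists choose primers by their matches to a database of bacterial genes. Yet a group predicted to be missed can appear in excess, possibly because its competitors amplify less efficiently. Only an independent measurement reveals how the primers behave in that sample.

Parasitologists stain tissue with probes for individual malaria species. Even validated probes can together label fewer parasites than one probe for the whole genus, perhaps because folded RNA is inaccessible. The remainder must be reported as unassigned. In neither field does apparent suitability establish actual yield.

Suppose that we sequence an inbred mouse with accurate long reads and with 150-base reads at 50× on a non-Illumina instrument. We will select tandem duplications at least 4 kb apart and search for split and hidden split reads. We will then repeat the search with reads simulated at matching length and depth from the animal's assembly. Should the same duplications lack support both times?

The simulation, like the database match, describes what should be detectable. The real reads, like the species probes, may deliver only part of it, while the long reads provide the fuller inventory. Expecting identical lists assumes that support fails only where junctions resemble the reference, and risks overstating repeat identity.

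In human Illumina data, about three quarters of unsupported duplications have distinguishable junctions with very few correct reads, probably from poor sequencing. A shorter unsupported list from simulation is therefore plausible here, but another species and chemistry may behave differently.

Before assigning causes, assemble each alternative allele accurately with 2 kb flanks. Measure the fraction of 150-base junction windows that favour a reference edited to carry the duplication, and count real, error-free junction reads against the baseline of supported calls. If sequencing is responsible, poorly covered junctions scoring at least 0.5 should gain support in simulation, leaving mainly those below 0.3.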